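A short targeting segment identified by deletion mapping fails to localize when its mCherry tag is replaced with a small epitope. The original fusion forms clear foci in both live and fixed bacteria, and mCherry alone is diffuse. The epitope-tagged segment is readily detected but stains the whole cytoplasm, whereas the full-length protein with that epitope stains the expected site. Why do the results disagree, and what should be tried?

Most likely the segment binds too weakly alone, and mCherry's apparent slight self-association replaces oligomerization normally supplied by the deleted sequence. Diffuse free mCherry doesn't exclude this. Alternatively, the foci are tag-induced aggregates. Fixation is a less likely culprit, given your controls.

1. Check whether the foci coincide with a marker for the expected site at low expression. Refractile polar foci that survive mutation of a conserved targeting residue suggest aggregation.
2. Fuse the segment to monomeric msfGFP (lysine or arginine at 206) and two dimerizing versions (alanine at 206, or N149Y). Image live at similar expression. Diffuse monomer signal implicates mCherry rather than staining. If only the dimerizing fusions localize, and the free tags don't, call the segment sufficient when dimerized.
3. Add a GCN4 leucine zipper to the epitope construct, or duplicate the segment. Restored targeting supports a need for multiple copies.

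If nothing rescues it, repeat the mapping with the epitope, retaining any predicted coiled coil in your first constructs.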